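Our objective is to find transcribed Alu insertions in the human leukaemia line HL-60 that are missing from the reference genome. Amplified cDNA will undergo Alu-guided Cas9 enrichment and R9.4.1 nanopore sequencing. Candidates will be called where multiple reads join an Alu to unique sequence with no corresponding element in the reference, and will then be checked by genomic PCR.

Blocking 3′ ends will come before any other enrichment step. Each 2 µg of cDNA will receive 20 U terminal transferase (TdT), 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× TdT buffer. Reactions will spend two hours at 37 °C and 20 minutes at 75 °C before bead purification. Relying on dephosphorylation alone surrenders more than half the pores to adapter in this kind of library, so weakly expressed insertions could go uncalled for lack of reads. Blocking reduces that occupancy to almost nothing.

We will next dephosphorylate with Quick CIP, inactivate it and cut with 10 pmol Cas9-guide complex. Digestion with 1.5 µL thermolabile protease at 56 °C for 10 minutes will supply an approximately fourfold gain. After 15 minutes at 70 °C, the DNA will be dA-tailed and ligated.

We expect early yield about forty times that of the conventional preparation, with roughly seven reads in ten beginning at a target repeat. Insertion calling will therefore use only libraries that have been both blocked and digested.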